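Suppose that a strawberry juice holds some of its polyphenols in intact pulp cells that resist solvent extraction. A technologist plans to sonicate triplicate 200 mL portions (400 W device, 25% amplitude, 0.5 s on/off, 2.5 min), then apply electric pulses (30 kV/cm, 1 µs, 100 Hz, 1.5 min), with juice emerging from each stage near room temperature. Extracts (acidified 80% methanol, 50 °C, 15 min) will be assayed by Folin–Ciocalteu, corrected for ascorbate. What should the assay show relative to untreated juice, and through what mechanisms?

I start from the premise that some polyphenols escape extraction because they sit inside intact cells. Collapsing cavitation bubbles should tear cell walls and fragment pulp, while 30 kV/cm is ample to porate plant plasma and vacuolar membranes. Both make that pool more accessible, although the pulses can add little in cells that sonication has already opened.

Could heat be the real cause? Taking 25% amplitude as roughly 100 W, 75 seconds of sonication supplies about 7.5 kJ, enough to warm 200 mL by roughly 9 °C without cooling. I can't calculate the total pulse heating without the conductivity and chamber details, but the juice leaves both stages near room temperature. Any brief local heating would have to rival the 15 minutes at 50 °C that every sample, including the control, receives during extraction. That seems unlikely.

I also wonder about oxidation, since cavitation makes radicals and broken cells bring polyphenol oxidase into contact with its substrates. Losses would have to match the newly released pool to erase the gain. A few minutes in cool, acidic juice containing ascorbate should cost little, and the correction accounts for changes in ascorbate's own Folin response.

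I therefore expect higher ascorbate-corrected Folin values than in untreated juice, probably modestly so, with the size set by the fraction originally trapped. The rise reflects improved extraction of existing polyphenols through cavitation and electroporation, with no need to invoke synthesis or heating. The combined treatment alone won't show how much each stage contributes.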